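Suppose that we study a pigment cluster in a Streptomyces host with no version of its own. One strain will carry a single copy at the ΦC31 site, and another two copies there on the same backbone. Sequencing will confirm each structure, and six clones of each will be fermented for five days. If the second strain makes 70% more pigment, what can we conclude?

Extra genetic material can bring changes besides the intended one, and take credit for them. In fly neurons, for example, even a targetless silencing hairpin can activate an energy sensor, possibly by engaging the silencing machinery.

Such confusion requires a side effect that the comparison strain lacks. In a native producer, that can be location, because the added cluster sits far from the original. One relocated copy can then match two, although results vary between laboratories, and each producer needs checking with a deletion strain carrying one integrated copy.

Here there is no native copy. Both strains express the cluster from the same site, so any advantage of that site is already in the baseline. Compare the two sets of clones as planned and, if the gain exceeds their scatter, conclude that the additional copy raises production.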